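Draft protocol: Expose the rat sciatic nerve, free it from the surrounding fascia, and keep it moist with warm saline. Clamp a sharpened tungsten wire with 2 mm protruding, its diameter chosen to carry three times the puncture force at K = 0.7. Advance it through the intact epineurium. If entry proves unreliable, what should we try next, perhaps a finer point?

Comments: The sizing treats a loose cylinder as an anchor. Any strut pushed against something that lets its end drift can lose up to seven eighths of its predicted capacity. Here the freed nerve could roll even after a finer point had caught, leaving the wire able to carry under half the puncture force. You might spend weeks sharpening to no effect.

On ganglia, pointed shanks with margins like yours buckle, probably through slipping and rolling. For sciatic nerve this is a suspicion, so test it as you resize.

1. Film insertions into fresh nerve, looking for sideways movement and for bowing without an abrupt force drop.
2. Measure puncture force with a stub too short to buckle.
3. Size for a free tip, K = 2. Keeping your intended capacity means shortening the protrusion to 0.7 mm, if depth allows, or multiplying the diameter by 1.7.
4. Remeasure the force if the diameter changes, and confirm that a separate safety margin remains.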